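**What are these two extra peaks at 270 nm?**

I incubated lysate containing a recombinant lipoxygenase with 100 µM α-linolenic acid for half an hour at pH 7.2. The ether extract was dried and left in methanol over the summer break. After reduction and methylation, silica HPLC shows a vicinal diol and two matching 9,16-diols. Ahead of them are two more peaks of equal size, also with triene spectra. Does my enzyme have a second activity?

**Best answer:** Most people would first look for another enzymatic reaction, assuming any epoxide had hydrolyzed as quickly as leukotriene A4. However, some 15,16-epoxytriene apparently survives incubation and ether extraction. A summer in methanol could convert it into two equal 9-methoxy-16-hydroxy artifacts without any deliberate trapping.

This rests on one enzyme system, so test yours. Repeat the incubation, analyze some immediately, and store the rest in separate methanol and dry acetonitrile portions. If the pair grows only in methanol and GC/MS confirms methoxy adducts, count them with the hydrolysis diols as epoxide formed.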